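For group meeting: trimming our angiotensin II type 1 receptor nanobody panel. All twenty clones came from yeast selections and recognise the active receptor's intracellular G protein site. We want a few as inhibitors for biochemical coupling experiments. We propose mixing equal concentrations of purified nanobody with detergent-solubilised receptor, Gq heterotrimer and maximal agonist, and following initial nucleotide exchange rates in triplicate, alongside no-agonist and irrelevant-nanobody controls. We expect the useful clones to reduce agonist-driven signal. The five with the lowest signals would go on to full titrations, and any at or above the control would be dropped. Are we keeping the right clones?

The first thing I'd ask is whether a clone that stabilises the active receptor could increase exchange and be wrongly discarded. That could happen with a binder acting at a separate site, but yours recognise the G protein site itself. A nanobody is about 15 kDa, and the cavity has to accommodate the C-terminal helix of Gαq, so there is little prospect of both fitting productively. With maximal agonist, extra stabilisation also has little to offer against the cost of blocking that site. Occupancy should mean inhibition.

Next come the amounts. If you had ten times more receptor than nanobody, even a perfect binder could occupy only a tenth of it, and the ranking would be mostly noise. I take equal concentrations to mean equal across clones, so that is simply a matter of choosing the common concentration. In excess over receptor, a 10 nM binder should compete much better than a micromolar one. Several tight binders might all reach baseline, but any of those would be useful, and your titrations will separate them.

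Could Gq displace a weak but real binder? It could, although a clone that loses that competition is a poor inhibitor for your intended experiments. Gq also releases GDP slowly on its own, which favours a low background, and your no-agonist control will show how much window you have in detergent. Measuring initial rates avoids the problem of partially inhibited reactions catching up at a plateau, while the irrelevant nanobody covers general effects of added protein and its buffer.

So yes, I'm fairly confident you are keeping the right clones. Go ahead with the nanobodies in molar excess over receptor, titrate the five with the lowest rates, and drop those at or above the irrelevant-nanobody control.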